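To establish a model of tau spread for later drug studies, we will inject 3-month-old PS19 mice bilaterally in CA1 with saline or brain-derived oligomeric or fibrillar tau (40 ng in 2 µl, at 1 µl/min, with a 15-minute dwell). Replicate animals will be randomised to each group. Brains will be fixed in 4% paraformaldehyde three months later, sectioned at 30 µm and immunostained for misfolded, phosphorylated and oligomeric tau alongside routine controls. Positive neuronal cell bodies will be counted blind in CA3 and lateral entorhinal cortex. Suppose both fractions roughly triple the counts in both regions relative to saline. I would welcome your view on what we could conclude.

You could conclude that both fractions increase tau pathology in regions connected to the injection site, giving you a workable model of seeded spread for drug studies.

PS19 mice develop some pathology spontaneously by six months, but the randomised saline group shares that background, along with the surgery and injected volume. Blind counting makes it unlikely that scoring bias produced a threefold difference.

Could the antibodies simply be detecting the injected material? That is very unlikely. Only 40 ng is delivered, with three months for clearance, so staining that fills many neuronal cell bodies is much better explained by recruitment of the mice's own tau. CA3 is close enough to receive some inoculum directly, but lateral entorhinal cortex is more distant and connected to CA1, which fits movement along neuronal pathways.

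The two fractions would appear similarly effective at this dose and time, so either could be taken forward. Use the variation between animals in entorhinal counts to size the drug studies, with saline defining the baseline.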